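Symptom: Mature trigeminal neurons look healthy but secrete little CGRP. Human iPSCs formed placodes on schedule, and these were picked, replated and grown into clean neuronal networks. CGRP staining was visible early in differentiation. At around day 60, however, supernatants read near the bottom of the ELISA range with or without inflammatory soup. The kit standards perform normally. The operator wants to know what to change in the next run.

Stop picking, and replate the placodes together with all the flat cells around them. Those neighbors probably provide a cue that maintains peptidergic identity. Without them, early CGRP fades and RUNX1 rises, so stronger soup or a more sensitive ELISA will not address the cause. To confirm the diagnosis in your current batch, look for persistent RUNX1 and RET in neurons lacking CGRP.

For the next batch, proceed as follows.

1. Coat the receiving plates with Matrigel. Together with forskolin, it reduces the cell death that occurs on polyornithine/laminin.
2. At about day 15, detach the complete culture with Accutase. Follow digestion under the microscope and disperse gently into single cells.
3. Resuspend in medium supplemented with N2, B27 without vitamin A, BDNF at 20 ng/mL, ascorbic acid at 0.2 mM and forskolin at 2 µM.
4. Multiply the growth area in cm² by 200,000, and seed that many total cells.
5. Maintain the cultures until differentiation day 55 or beyond, avoiding untested sorting or antimitotic treatments.
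6. Stain for CGRP alongside a neuronal marker. The large majority of neurons should carry both, and about half should respond to 10 µM capsaicin.
7. Measure CGRP after 24 hours in soup and divide by release in vehicle. Look for a ratio of roughly three to five. Include a four-hour exposure to 80 mM KCl as a positive control, and keep forskolin identical throughout because it stimulates secretion itself.
8. Check that 10 µM sumatriptan, present for one hour beforehand and during stimulation, suppresses the response.

Two shortcuts fall short. Rat astrocytes bring back CGRP expression and basal secretion in picked placodes without restoring the soup response. Leaving the original dish unpassaged retains the fate but causes overgrowth.

This remedy has had little replication, so complete steps 6 to 8 for each new line.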